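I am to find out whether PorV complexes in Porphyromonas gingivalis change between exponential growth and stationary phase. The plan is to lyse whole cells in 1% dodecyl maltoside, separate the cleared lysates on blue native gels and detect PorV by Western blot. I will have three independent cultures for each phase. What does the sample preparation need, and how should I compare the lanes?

Each band on this blot will arise from a PorV-containing species that stays intact in mild detergent, migrates with bound Coomassie dye and is recognised by the antibody. A change in assembly should shift signal between positions in the lane, so I need those positions to be distinct.

That becomes a problem with outer membrane vesicle extracts from this organism. They smear when loaded directly, and I would dilute them in 0.5% dodecyl maltoside and reconcentrate on a 100 kDa ultrafilter. My samples, however, are whole-cell lysates, in which PorV complexes resolve on Western blots without that treatment. The ordinary procedure fits.

1. I will harvest matched amounts of cells from each culture and keep the pellets cold.
2. I will lyse them in native sample buffer with 1% dodecyl maltoside and suitable protease inhibitors, holding the ratio of cells to buffer constant.
3. I will spin out insoluble material and assay protein in the supernatants.
4. Right before the run, I will add Coomassie G-250, starting at 0.5 µl of 5% stock per 20 µl.
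5. I will load equal protein, with both growth phases and native standards on the same gel.
6. I will transfer to PVDF, fix the proteins, remove excess dye and mark the standards. Then I will block and probe for PorV.
7. Using unsaturated exposures, I will express each band as a fraction of the PorV signal in its lane, and compare the phases with each culture counted as one replicate.

A consistent shift in those fractions would indicate that PorV is distributed differently among its complexes, although the blot alone will not name the partners. I will go ahead and load the cleared lysates directly.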